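How much does a deliberate mutation take away? Yeast researchers replace the lysines of GFP so that copies stuck on ribosomes escape disposal and can aggregate. The altered protein also accumulates poorly, perhaps because it folds badly, and plain extracts reveal no aggregates.

Similarly, changing a few bases of a bacterial regulatory RNA may detach it from two places on its target when only one was intended. A matching repair at one place can then fail, concealing a real interaction. Both designs alter a part that may be doing more than one job.

Consider a worked case.

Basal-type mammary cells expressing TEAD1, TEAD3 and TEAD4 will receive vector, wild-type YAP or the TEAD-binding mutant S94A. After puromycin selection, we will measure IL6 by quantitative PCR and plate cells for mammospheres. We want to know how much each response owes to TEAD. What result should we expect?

A small patch of protein is being changed, and any interaction sharing that patch is exposed to the same injury. Serine 94 resembles the RNA's doubly used bases, since it supports association with both TEAD and the transcription factor SRF. The earlier examples hide something real, but here the extra loss creates a false requirement. Expect the mutant to fail in both assays, suggesting that TEAD accounts for everything.

That failure is no measure of TEAD dependence. Although analogy could not predict it, depleting TEAD raises both responses, and depleting SRF lowers them. Rebuild the experiment around wild-type YAP and vector, each given control shRNA or shRNA covering the three TEADs. Check knockdown by the fall in CYR61 and ANKRD1, avoiding CTGF, which also answers to SRF. For each readout, compare YAP minus vector between the two shRNA backgrounds.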